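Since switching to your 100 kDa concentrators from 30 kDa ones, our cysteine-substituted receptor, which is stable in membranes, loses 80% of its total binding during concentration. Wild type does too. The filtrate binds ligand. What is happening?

Your receptor is most likely passing through the 100 kDa membrane. Cutoffs are nominal, and a receptor with its detergent micelle can be small enough to get through. Wild type behaving the same way argues against the substitution being responsible.

Go back to 30 kDa, and keep the filtrate cold, since you can probably recover the receptor by reconcentrating it. To confirm, measure specific binding in the load, retentate and filtrate, with excess competitor and a buffer blank, because micelles can trap ligand. Any shortfall in the total suggests adsorption or aggregation as well, so use short spins and mix between them.

If you switched to limit detergent buildup, test 50 kDa on a small aliquot, or elute from a small affinity column in minimal volume.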